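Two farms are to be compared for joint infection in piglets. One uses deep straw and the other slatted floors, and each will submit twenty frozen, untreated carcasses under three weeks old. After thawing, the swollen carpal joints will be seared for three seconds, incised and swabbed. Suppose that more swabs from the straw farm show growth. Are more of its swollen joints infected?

Any growth counts as a positive here, although each swab passes through an exterior that has had only seconds of heat. Where such treatment is incomplete, the score partly measures how dirty the outside was. Hair and skin folds probably shield bacteria from searing, so whichever farm has dirtier piglets may appear to have more infection. Bedding could be blamed wrongly.

On both farms' piglets, remove dirt and use 70% alcohol ahead of the flame. Allow it to dry, remove the bottle and wipes, and sear for 2–4 seconds. The improvement is only provisionally established, and even healthy-looking joints often give growth. Sample a normal-looking opposite joint first, compare each organism's frequency in affected and control joints within each farm, and rely chiefly on moderate or profuse pure growth from joints with lesions.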